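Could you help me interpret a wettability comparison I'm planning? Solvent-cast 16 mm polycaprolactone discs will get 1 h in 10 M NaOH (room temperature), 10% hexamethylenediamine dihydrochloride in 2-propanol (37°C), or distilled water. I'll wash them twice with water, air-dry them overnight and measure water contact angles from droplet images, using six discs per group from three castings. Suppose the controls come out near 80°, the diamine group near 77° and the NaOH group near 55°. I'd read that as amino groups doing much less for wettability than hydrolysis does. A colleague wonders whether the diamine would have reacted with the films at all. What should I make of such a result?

Let's start with what has to happen at the surface. For aminolysis, a nitrogen lone pair attacks an ester carbonyl in the polycaprolactone, making an amide and leaving the diamine's other end free. So we need unprotonated amine. What we have is the dihydrochloride, with both nitrogens protonated and no base added. The salt also dissolves poorly in 2-propanol, so much of that 10% will probably sit there as solid.

Could a trace of free amine do the job? These ammonium groups have aqueous pKa values of roughly 10 to 11, and neither chloride nor 2-propanol will take their protons to any useful extent. Even the free base needs a high concentration to modify this slow-reacting polyester within an hour. With orders of magnitude less nucleophile, we should expect essentially no grafting, so your colleague's doubt holds up.

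Now let's look at the numbers. A shift from 80° to 77° could easily come from warm 2-propanol cleaning or slightly swelling the surface, or from residual salt, and the water control covers neither. Real aminolysis can also give a fairly modest shift, since each amine brings six methylenes with it, so the angle alone cannot tell us whether grafting happened. Hydroxide has no such activation problem, and 55° fits the formation of carboxylate and hydroxyl groups, probably with some roughening.

So we can conclude that NaOH improved wettability, but the diamine discs are most likely unaminated and tell us nothing about what amino groups do. To make that comparison, we should use 10% free-base 1,6-hexanediamine in 2-propanol at 37°C for 1 h, alongside a 2-propanol-only control. Then we wash extensively, because adsorbed diamine can survive two rinses, and confirm bound amine with ninhydrin or XPS before comparing angles.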